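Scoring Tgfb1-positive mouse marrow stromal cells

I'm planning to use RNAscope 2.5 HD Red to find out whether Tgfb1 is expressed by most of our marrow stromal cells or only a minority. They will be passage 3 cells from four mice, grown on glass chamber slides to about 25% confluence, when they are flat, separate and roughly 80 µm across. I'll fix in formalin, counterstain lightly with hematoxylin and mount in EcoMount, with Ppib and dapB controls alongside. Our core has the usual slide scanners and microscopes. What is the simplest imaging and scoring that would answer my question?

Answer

Since you only need to separate most from a minority, it comes down to whether you can see the dots and assign them to the right cells. Fast Red does fluoresce, but its dots are readily visible in brightfield against light hematoxylin, and cells this flat keep nearly all their cytoplasm in one focal plane. Confocal stacks would add little. The precipitate can dissolve in alcohol, but the kit's normal drying procedure and your EcoMount preserve it.

Hematoxylin won't outline thin cell edges well, and transcripts can lie far from the nucleus. In a confluent sheet that would make ownership ambiguous, but with separate cells at 25% confluence, a few doubtful peripheral dots will rarely change a call. You also have whole cells, so no RNA has been cut away by sectioning. Loss during protease treatment or poor probe access would show up as weak Ppib, while dapB tells you what background looks like.

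What could affect your percentage is what came along from the marrow. Macrophages can persist in mouse stromal cultures at passage 3, and they express Tgfb1, so counting every nucleus risks inflating the answer. They are generally much smaller, with denser nuclei, than the 80 µm cells you describe. Your description suggests they aren't dominant, and scoring by eye lets you leave out any small, compact cells without another stain.

I'd use ordinary brightfield at 40x, on whichever scanner or microscope is easiest to book, and manually score about 100 to 200 large, spread cells per mouse in evenly spaced fields. Fix a cutoff beforehand that dapB cells rarely reach, such as two or three dots per cell, then call each cell positive or negative and report the percentage for each of the four mice. That puts sampling error within roughly ten percentage points per animal. I'm confident this will answer your question, and if the values land near half, then about half is your answer.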